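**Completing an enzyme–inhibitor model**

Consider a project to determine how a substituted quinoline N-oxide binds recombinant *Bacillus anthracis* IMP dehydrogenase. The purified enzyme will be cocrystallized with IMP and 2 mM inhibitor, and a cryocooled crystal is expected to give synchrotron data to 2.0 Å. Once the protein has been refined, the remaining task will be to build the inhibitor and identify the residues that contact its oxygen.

Ligand connectivity is usually taken from the synthesis, but here that habit is unsafe. In this enzyme, a quinoline N-oxide can appear with its oxygen transferred from nitrogen to a ring carbon, a change visible at about 2 Å. X-ray exposure is one possible cause, and conversion beforehand, perhaps through light, is another. Imposing the synthesized connectivity then misplaces the oxygen by roughly 2.5 Å, while the restraints preserve a convincing geometry. The following procedure applies whatever the cause.

First, obtain a view of the site that does not depend on the ligand model. Calculate a difference map with the inhibitor unbuilt and the site cleared of waters, or a simulated-annealing omit map if building has already begun.

Second, place the ring according to its shape and substituents, making sure that the flipped orientation can be rejected.

Third, inspect the oxygen density. When it adjoins nitrogen, the N-oxide stands. When it lies 1.2–1.4 Å from a neighboring carbon, it indicates migration. Missing density is inconclusive.

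Fourth, test a plausible migration with two refinements that differ only in the isomer and its restraints. Suitable targets are about 1.30 Å for N–O and 1.24 Å for a quinolone C=O. The better model leaves smaller local difference peaks, has an oxygen B-factor in keeping with nearby atoms, and makes sensible hydrogen bonds. R-free is too insensitive to choose between them.

A migrated oxygen's contacts cannot explain the potency of the N-oxide. Projects that need the intact complex should compare washed, unirradiated crystals with fresh stock by HPLC, as intact mass cannot tell isomers apart. Detecting the isomer establishes that it forms without X-rays, while detecting only N-oxide implicates the beam and makes a lower dose worth trying first.

An undecidable map calls for the supplied compound and a statement of the uncertainty. In every other case, deposit the species that the omit density supports, and record both the inhibitor added and the molecule built.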